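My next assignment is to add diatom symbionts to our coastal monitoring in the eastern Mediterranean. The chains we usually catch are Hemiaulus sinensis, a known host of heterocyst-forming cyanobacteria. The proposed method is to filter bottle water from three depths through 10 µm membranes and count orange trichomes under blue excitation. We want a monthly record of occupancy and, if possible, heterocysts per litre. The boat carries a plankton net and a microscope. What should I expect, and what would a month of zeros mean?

I cannot predict the occupancy, and I should not accept zeros from the filters alone. In North Pacific summer blooms of H. hauckii, the symbiont can fluoresce red and be invisible on filters while nearly all hosts carry it. That rests on informal observations at 480 nm, and the cause is unknown. For my species and sea it is only a risk, so I will keep the filters and test them.

On the first trip I will haul a 35 µm net vertically through the upper 50 m, or as much of that as the depth allows. I will divide the live catch and score about 30–50 cells from several chains each way: on a membrane, intact on glass and crushed on glass. If we have green excitation, I will try that on the membrane too.

The crushed preparation matters most, since the red form usually stays hidden in intact cells. I will squash the cells slightly, tease their contents apart and search for trichomes with heterocysts, regardless of colour. I need transmitted light as well as fluorescence optics that pass red. No cell is negative until its contents are dispersed. I will repeat this whenever the hosts look empty, even if another species shows orange symbionts. It takes only minutes.

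Should the filters prove to miss symbionts, I will need separate host counts, for which I can settle 50 ml of formalin-preserved bottle water and use an inverted microscope. After checking that prevalence and heterocysts per host are similar across my depths, I can try hosts per litre × prevalence × mean heterocysts per positive host. That estimate needs local ratios and assumes that net-caught cells represent the bottles.

If crushing adds nothing, the filter counts stand. If both are empty, I will report none detected and the number scored. If crushing finds more, I will switch to crushed-cell scoring with separate host counts.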